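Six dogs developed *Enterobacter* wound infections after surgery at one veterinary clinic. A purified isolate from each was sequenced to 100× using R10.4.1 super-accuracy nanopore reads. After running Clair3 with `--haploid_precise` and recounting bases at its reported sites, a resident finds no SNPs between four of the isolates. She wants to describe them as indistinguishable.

**1. What could she have missed?**

Clair3 may have mislabelled real SNPs as heterozygous and discarded them. Sites lost in every carrier escaped her recount.

**2. Should she accept all heterozygous calls?**

No, that creates more errors than it repairs. Each needs support from another caller and the reads.

**3. What should she do?**

She should also run PACU, combine both callers' separately filtered sites, and recount all six isolates, recording N wherever either strand lacks a clear majority. Because this remedy is unbenchmarked, she should cross-check with polished assemblies.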